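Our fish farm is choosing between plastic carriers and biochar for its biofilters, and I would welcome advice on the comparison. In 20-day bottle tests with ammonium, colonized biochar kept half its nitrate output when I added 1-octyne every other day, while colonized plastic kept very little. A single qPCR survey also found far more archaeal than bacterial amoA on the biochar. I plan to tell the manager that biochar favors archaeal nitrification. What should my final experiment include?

It must show how strongly octyne inhibits bacteria on each carrier. Bacteria running at half speed could explain your biochar result with almost no archaeal activity. Repeated dosing does not exclude this, and archaea can be ten times as numerous while contributing little. Sorption is a possible but untested cause of escape, so check inhibition directly.

Begin with four treatments per carrier: no inhibitor, octyne, acetylene and no ammonium. Include a range of octyne concentrations if you can. Follow nitrate over time, because decomposing biofilm releases ammonium and makes its loss an unreliable rate.

Above all, count both groups' amoA genes in every treatment on the first and last days. Bacteria that multiply under octyne while nitrate builds up have escaped, provided ammonia oxidation is their only means of growth. Archaea that multiply equally well under acetylene are probably living on something else.

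If you find escape, build one model per carrier and fit its treatments simultaneously. For each group, write:

r = f × vmax × B × C/(K + C)

dB/dt = Y × r − k × B

The rate r depends on the active fraction f, maximum per-cell rate vmax, cell density B, ammonium C and half-saturation constant K. Y is yield and k is decay. Divide bacterial gene counts by three to get cells, and use archaeal counts directly. Let f equal one in uninhibited bottles and zero under acetylene. Under octyne, keep it at one for archaea and estimate it for bacteria. Equate nitrate production with the two rates combined, adding ammonium release, assimilation and nitrification-independent archaeal growth only as required.

Fit by Bayesian methods with published priors, taking logarithms of nitrate and gene counts and upweighting sparse measurements. Inspect the fit and see which parameters never moved from their priors. If the fit is sound, integrate each uninhibited rate to get the shares for your manager. Unless you assay comammox, say that the bacterial share may include them.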